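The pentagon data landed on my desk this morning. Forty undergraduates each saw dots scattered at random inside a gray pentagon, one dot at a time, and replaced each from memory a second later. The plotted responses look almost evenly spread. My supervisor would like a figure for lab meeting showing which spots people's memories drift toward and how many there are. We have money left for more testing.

One reproduction shifts a dot only slightly, but shared biases build up when each response becomes someone else's target. So the even scatter tells me little. If people share a prior and sample from their posterior, such chains converge on that prior.

I am tempted to fit five prototypes, one per vertex, but that would merely hand my guess back to me. Any additional region along a side would be absorbed into its neighbors and could drag their estimates out of place.

I will spend the money on roughly 500 uniformly seeded chains of 20 steps, with nobody serving twice in a chain. Viewing and delay will each last a second, and the pentagon will move randomly before the click. If the distribution is still drifting, I will add steps.

My figure will show endpoint density, using a Gaussian width of 0.025 of the image. I anticipate patches of unequal strength and length toward the sides and vertices. Before counting them, I will compare two halves of the chains, vary the width, and check that nearby errors align. The caption must tie the count to this exposure and smoothing.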